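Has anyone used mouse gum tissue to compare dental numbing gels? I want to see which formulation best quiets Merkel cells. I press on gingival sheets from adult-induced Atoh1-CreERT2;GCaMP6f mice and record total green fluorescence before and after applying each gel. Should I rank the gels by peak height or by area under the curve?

Non-Merkel cells in oral epithelium also give calcium responses to pressure, and Atoh1-CreERT2 can label mostly those cells. Either metric could therefore rank your gels by their effect on the wrong population. Evidence for this mislabeling is limited, so stain your tissue for GFP and keratin 8, then divide double-positive cells by all GFP-positive cells. Unless that fraction is high, switch to VGLUT3-Cre and check again. Measure cells individually, keeping only clustered ones, because scattered labeled cells in gingiva are usually not Merkel cells even with the better driver.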